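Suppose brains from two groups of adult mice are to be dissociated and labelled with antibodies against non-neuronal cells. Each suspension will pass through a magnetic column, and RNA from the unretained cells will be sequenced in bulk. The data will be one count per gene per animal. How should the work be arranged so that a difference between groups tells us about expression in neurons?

These cells are selected only by their failure to stick, so anything the antibodies miss is counted as a neuron. Purity can reach 90% or more, yet many endothelial cells or oligodendrocytes can also escape. Nobody knows why laboratories differ in this.

Let f be the share of RNA from contaminants, and let N and C be a gene's relative abundance in neuronal and contaminant RNA. The measured abundance is

M = (1 − f)N + fC.

A neuronal transcript is diluted by the factor 1 − f. For a gene absent from neurons, M = fC, so doubling f doubles the signal without any regulation. Such genes therefore also track contamination, which gives the procedure.

1. Prepare a pilot fraction, saving some unsorted suspension. Count cells and measure RNA.
2. Assay both by RT-qPCR for Map2, Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap.
3. Calculate D = Ct(marker) − Ct(Map2). Since product roughly doubles each cycle, every one-cycle gain in D after sorting means about half the relative signal. This measures enrichment rather than percentage purity. If D rises sharply for every non-neuronal marker, the cocktail suffices.
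4. If Olig2 persists, deplete with anti-O4 MicroBeads before the cocktail. Expect about 15 percentage points more purity in heavily contaminated brain plus spinal cord material.
5. If Cldn5 and Pecam1 persist, try CD31 MicroBeads, whose gain is not established. After CD11b and ACSA-2 depletion, suspend cells in 80 µL of ice-cold DPBS containing calcium, magnesium and 0.5% BSA. Incubate with 20 µL of cocktail for 5 minutes, then with 20 µL of anti-biotin and 10 µL of CD31 MicroBeads for 12 minutes, both at 2–8°C. Make up to 500 µL, apply to a rinsed LS column in the magnet, and collect the effluent with two 1 mL washes. Retain the beads if D improves, with tolerable losses, over a matched portion without them.
6. Use standard libraries if every fraction supplies enough good RNA. If any falls below about 100 ng, use a single low-input method throughout.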